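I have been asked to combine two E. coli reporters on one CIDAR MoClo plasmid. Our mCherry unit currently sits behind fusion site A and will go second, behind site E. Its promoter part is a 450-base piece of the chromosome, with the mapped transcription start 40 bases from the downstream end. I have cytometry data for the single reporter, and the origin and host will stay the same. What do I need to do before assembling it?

Going from A to E makes me pause, because that change can cost a minimal promoter such as J23100 roughly a factor of ten. Such parts end almost at the -35 box, which leaves the scar in the upstream DNA that RNA polymerase also contacts. With one of those, I would keep the junction or screen random 36-base spacers against the original expression level.

Where does the scar fall in my part, though? Transcription starts about 410 bases into the fragment, so the fusion site is more than 350 bases from the -35 box. Polymerase will meet the same native sequence in either position. A spacer would only separate the scar from DNA that already keeps it well away.

I will therefore do the normal assembly. I will rebuild the mCherry unit with the second-position ends, make sure the first unit has a good terminator, join the two, and sequence the product. Then I will run it beside the single reporter and nonfluorescent cells, as I would any new plasmid.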